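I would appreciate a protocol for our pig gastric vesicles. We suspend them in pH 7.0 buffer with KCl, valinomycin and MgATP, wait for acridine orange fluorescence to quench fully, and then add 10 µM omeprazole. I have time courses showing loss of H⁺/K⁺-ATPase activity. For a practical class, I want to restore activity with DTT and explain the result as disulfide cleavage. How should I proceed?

Go ahead with the standard reduction experiment. Adducts that resist DTT are a concern when omeprazole reacts with protein at neutral pH without ever being activated by acid. Your acridine orange quench shows that the vesicles have acidified their interiors before the drug arrives. Omeprazole accumulates and activates there, then reacts with cysteines on the pump's luminal face. A disulfide is the right expectation, even though the outside buffer is neutral.

1. Energize one batch of vesicles as you do now, and confirm the quench. Divide it between omeprazole and an equal volume of solvent.

2. Incubate until most of the activity is lost, choosing the time from your existing curves. Take a sample of each mixture to establish activity before reduction.

3. Remove free drug by gel filtration or by pelleting and resuspending the vesicles. Handle the solvent control identically.

4. Split each preparation again, giving one half fresh DTT and the other buffer. Sample over about an hour. Try a few DTT concentrations before the class, since the speed of recovery depends on how well the reductant reaches the bound drug.

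5. Measure potassium-stimulated ATPase activity per milligram of protein, subtracting the rate without potassium. Include nigericin in every assay so that potassium access and the proton gradient do not limit turnover. Put matching DTT in the phosphate standards and blanks.

6. Express each drug-treated rate as a fraction of its matching solvent control. Calculate the fraction recovered as (activity after DTT − activity before DTT)/(1 − activity before DTT), and plot it against time. The drug-treated sample given buffer shows whether washing alone contributes.

Students can read a DTT-dependent rise as cleavage of the disulfide between activated omeprazole and the pump. If recovery is incomplete, first check reductant freshness, concentration and incubation time.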